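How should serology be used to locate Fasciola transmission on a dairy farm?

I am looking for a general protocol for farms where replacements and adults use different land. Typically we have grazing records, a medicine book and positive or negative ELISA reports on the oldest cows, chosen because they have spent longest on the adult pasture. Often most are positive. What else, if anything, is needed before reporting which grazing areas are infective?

Those reports cannot locate transmission. Most flukes are lost within two years, yet the remaining few can apparently sustain antibodies for years in untreated cattle. Even a positive majority may reflect infection picked up as heifers. The familiar fading of antibodies within about six months applies after effective treatment.

1. Write out where each cohort has grazed, dry periods included, and when it was treated. Any untreated exposure remains a candidate source.

2. Before turnout, bleed animals approaching their second grazing season, first-lactation cows and the oldest cows.

3. Obtain numerical results: S/P% = 100 × corrected sample optical density / corrected positive control optical density.

4. Run coproantigen tests or egg counts on the cows. These detect living flukes, whenever acquired.

5. Graph the values by age. Persistence tends to give low or moderate antibodies falling with age and few or no eggs. Reinfection tends to give uniformly high antibodies in old cows, strong coproantigen signals and several shedders. No validated S/P% threshold separates them.

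6. Test your reading by following seronegative animals on the suspect land. Bleed them again at housing, since antibodies take two to four weeks to appear. Leave faecal sampling until winter or spring, since coproantigen takes six to eight weeks and eggs longer.

7. Attribute seroconversion to that land only after ruling out other exposures. Continued negatives indicate low risk for those seasons, so repeat after very wet years. An empty snail search means little, particularly in dry weather.

8. Direct treatment and grazing changes at heifers if only they become infected, and include cows if adults are reinfected. Track bulk milk antibodies afterwards.

If the cows are known to have arrived uninfected and seronegative, the ambiguity largely disappears. Otherwise, do not skip step 6. Persistence is inferred from grazing histories in few herds, and neither its maximum duration nor its frequency is established.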